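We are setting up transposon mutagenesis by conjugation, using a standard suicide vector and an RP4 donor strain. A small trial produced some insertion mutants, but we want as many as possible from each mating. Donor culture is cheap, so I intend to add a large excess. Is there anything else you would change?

Each mutant colony comes from a recipient that both acquired an insertion and survived mating. Standard suicide vectors provide no entry exclusion, so extra donors keep engaging the same recipients and can kill them, reducing your yield. Add the RP4 exclusion gene trbK to the transposon, with a promoter and ribosome-binding site your recipient recognises. The arriving DNA then limits further mating. Since the benefit depends on the host, try several donor ratios with and without trbK, count total survivors too, and keep the condition producing the most edited cells per mating.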